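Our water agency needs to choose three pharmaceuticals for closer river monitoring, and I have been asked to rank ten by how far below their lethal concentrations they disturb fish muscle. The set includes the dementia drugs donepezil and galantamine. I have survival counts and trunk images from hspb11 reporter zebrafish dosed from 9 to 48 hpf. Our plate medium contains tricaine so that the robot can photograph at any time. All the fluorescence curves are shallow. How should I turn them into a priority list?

Repeat the exposures in medium without tricaine, and add it only for the final photograph. The reporter appears to sense muscle hyperactivity, and tricaine abolishes its induction by acetylcholinesterase inhibitors, the class that includes both of your dementia drugs. Fitting the existing curves could put the compounds you most need to find at the bottom of the list.

1. Prepare each dose series and its vehicle control with 20–30 embryos per group. Run matching treated and vehicle groups with tricaine to test whether any response depends on activity.
2. Dose from 9 to 48 hpf in wells small enough for the robot but roomy enough for movement. Note any increase in twitching, and count deaths afresh.
3. At 48 hpf, immobilize the embryos, orient them alike, and quantify the trunk, taking muscle and notochord together.
4. Compute induction as the treated mean divided by the vehicle mean from the same anesthetic condition. Active compounds may reach two- to threefold without tricaine while staying close to one with it.
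5. Fit the tricaine-free series, allowing for a downturn at high doses. Find the lowest concentration reaching a threshold above control variation, for example 1.5-fold.
6. Divide the concentration that kills half the unanesthetized embryos by that threshold concentration. Rank the largest quotients first, since these drugs affect the reporter furthest below lethality. List those that never reach the threshold separately.
7. Check structural damage by birefringence in the groups exposed without anesthetic. Prolonged tricaine reduces birefringence by itself, and a bright reporter need not mean injured muscle.

Tell the agency that this ranking concerns apparent muscle overexcitation. A drug that weakens movement can leave the reporter flat, so assess motility before dismissing any nonresponder.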